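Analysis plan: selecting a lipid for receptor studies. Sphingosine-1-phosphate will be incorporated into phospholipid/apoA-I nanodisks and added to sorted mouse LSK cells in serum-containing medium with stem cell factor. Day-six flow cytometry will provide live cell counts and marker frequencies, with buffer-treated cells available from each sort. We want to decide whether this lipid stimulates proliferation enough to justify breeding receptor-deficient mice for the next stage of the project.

The breeding decision will rest on loaded disks versus empty disks. Empty phospholipid/apoA-I preparations increase total and absolute LSK counts over six days in mouse LSK cultures, so a gain over buffer could send us after a receptor for growth that the lipid did not cause.

Each sort will supply buffer, empty-disk and loaded-disk wells, all maintained until day six. Both disk preparations will be made together from shared materials and given at equal disk doses, with residual detergent balanced across wells. Early signaling will not be used to exempt the carrier, which expands cultures without measurably raising β-catenin at 24 hours.

Endpoints will be total live cells and absolute LSK cells, calculated as total live cells times LSK fraction. Frequencies will be descriptive only, as they can mask expansion. For each endpoint and sort, we will calculate:

Carrier effect = empty-disk count − buffer count.

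Lipid contribution = loaded-disk count − empty-disk count.

Both will be reported with confidence intervals. Breeding will proceed only if the lipid contribution is consistently positive across sorts.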